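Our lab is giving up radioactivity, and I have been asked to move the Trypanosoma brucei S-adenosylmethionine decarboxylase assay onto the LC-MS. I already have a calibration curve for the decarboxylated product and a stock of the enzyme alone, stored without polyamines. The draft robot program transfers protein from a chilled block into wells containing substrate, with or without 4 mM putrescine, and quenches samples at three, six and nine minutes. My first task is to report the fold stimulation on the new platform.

A number from that program would probably be too small, and I might wrongly blame the mass spectrometer. Putrescine seems to switch this enzyme on gradually, even at millimolar concentrations, and changing the detector does nothing about that. Using only the last two samples would not rescue the result if activation is still developing at nine minutes. Two hours at 37°C reportedly allows the full response without altering basal activity, so the program needs that hold before any substrate is dispensed.

First, I will dilute the enzyme to 20–40 µM in 50 mM HEPES, pH 7.2, with 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. That mixture will need sample cleanup before injection.

Second, the robot will add 4 mM putrescine to half the wells and buffer to the rest. The whole plate will then sit tightly sealed at 37°C for two hours, so the controls share the same thermal history.

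Third, it will start the reactions with a small addition of prewarmed substrate, keeping the putrescine level unchanged, and withdraw timed samples into acid. I will use only the range in which product accumulates linearly.

Fourth, I will correct for enzyme-free blanks and divide the slope with putrescine by the slope without it. Standards in both mixtures will show whether putrescine affects the product signal. If I go on to titrate substrate, I will compare kcat/Km, expecting something like a twentyfold rise.

I have only a reported observation behind the two hours, so before fixing the program I will try holds of 0, 30, 60, 120 and 180 minutes. If the rise looks exponential, I can fit v(t) = v∞ − (v∞ − v₀)exp(−kt), with t the hold time, v₀ the initial rate and v∞ the plateau. Holding for 3/k gives 95% of the gain. The control wells must also keep their activity, or part of my apparent stimulation will really be their decay.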